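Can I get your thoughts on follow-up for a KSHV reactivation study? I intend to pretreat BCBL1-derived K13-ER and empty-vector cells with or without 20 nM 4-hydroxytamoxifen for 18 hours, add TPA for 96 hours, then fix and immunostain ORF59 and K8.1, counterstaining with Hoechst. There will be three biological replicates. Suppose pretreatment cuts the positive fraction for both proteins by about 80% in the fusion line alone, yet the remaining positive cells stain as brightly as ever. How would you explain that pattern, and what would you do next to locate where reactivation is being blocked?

The likeliest explanation is that active K13 lowers the probability that a cell enters the lytic cycle, while cells that cross the threshold express these proteins normally. I would look first at the switch controlled by RTA, the product of ORF50.

RTA reinforces its own expression, making reactivation largely all-or-none in each cell. ORF59 is an early protein and K8.1 a late one, so an equal fall in both places the block at or before early gene expression. A block at viral DNA replication would largely spare ORF59, and general dampening of expression would leave dimmer positive cells. The bright survivors may have little active K13 or may have committed before it took effect.

Could 4-hydroxytamoxifen itself be responsible? It would then also suppress the empty-vector cells given the same 20 nM treatment. It does not, so the effect can be attributed to activating the fusion.

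Next, measure ORF50 RNA at roughly 0, 4, 8, 24 and 48 hours after TPA, with and without pretreatment, and co-stain for RTA and ORF59. Fewer RTA-positive cells, with the usual proportion progressing to ORF59, would indicate a block in RTA induction. Normal early RTA with little ORF59 would indicate impaired RTA activity. The earliest samples matter most, because feedback later couples activity to abundance.

Then bypass TPA by expressing RTA from a heterologous promoter, checking that levels match between conditions. Restored ORF59 and K8.1 staining would support a block at or upstream of RTA expression, while continued suppression would point to RTA function. Reporters for the ORF50 promoter and an RTA-responsive promoter such as PAN can refine that distinction.

Finally, since K13 activates NF-κB, test an NF-κB-defective K13 fusion and co-stain for nuclear p65. If that pathway mediates the block, the mutant should fail to suppress, and escaping cells may show weaker p65 activation.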